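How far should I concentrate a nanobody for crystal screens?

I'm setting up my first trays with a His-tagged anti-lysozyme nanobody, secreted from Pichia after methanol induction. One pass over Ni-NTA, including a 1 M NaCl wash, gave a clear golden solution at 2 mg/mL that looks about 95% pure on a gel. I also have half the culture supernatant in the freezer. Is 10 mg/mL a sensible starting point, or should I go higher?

**Best answer:** That is a reasonable target, but a nanobody should be colorless. Yours probably carries Pichia pigment, which sticks to the protein and will concentrate along with it. Your gel can't tell you how much is there, and you don't want an undefined contaminant in your drops.

More salt won't shift it, and neither will ammonium sulfate precipitation or anion exchange. Activated carbon can cost you most of your protein and still leave color. What you need is an on-column wash with **1% LDAO (lauryldimethylamine N-oxide)**. Order it if necessary, because Triton X-100 does nothing here and even Empigen, another zwitterionic detergent, is a weak substitute.

Thaw your supernatant, dialyze it into PBS for good capture, and apply it to Ni-NTA. Gravity flow is fine. Make these four solutions in 20 mM Tris, 150 mM NaCl, pH 8.0:

1. Start with 20 bed volumes of 20 mM imidazole.
2. Strip the pigment with 20 bed volumes of 1% LDAO.
3. Rinse with 30 bed volumes of plain buffer.
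4. Collect your nanobody in 300 mM imidazole.

You shouldn't lose much, but the track record covers only a few related nanobody fusions on this resin. Try two small aliquots first, leaving LDAO out of one. Bring the eluates to the same protein concentration and record whole spectra against elution buffer. You want the hump near 400 nm gone, a flat baseline from 350 to 500 nm, and no visible tint. Also check the detergent wash for nanobody by SDS-PAGE and compare lysozyme binding.

If binding suffers, 0.1–0.5% LDAO is worth trying, though you'll need another scan to know whether it worked. Your fallbacks are hydrophobic interaction chromatography or, if the nanobody tolerates a pH under its pI, cation exchange.

Finally, detergent affects crystallization and the rinse isn't guaranteed to remove every trace, so measure residual LDAO before setting your trays.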